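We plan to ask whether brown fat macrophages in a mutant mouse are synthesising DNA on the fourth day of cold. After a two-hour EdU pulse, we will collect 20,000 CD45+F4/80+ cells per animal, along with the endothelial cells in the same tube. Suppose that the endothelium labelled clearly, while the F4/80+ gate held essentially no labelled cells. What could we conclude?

Failed EdU delivery or detection would be the first worry, but the labelled endothelium answers it.

The gate rests on one marker, and markers can sweep in unintended cells, as when OX40-Cre, meant for T cells, also deletes genes in skin. In cold brown fat, F4/80 admits monocyte-derived dendritic cells, which probably inflate apparent macrophage division.

They may be present here too. To mislead us in that way, however, they must contribute labelled cells, and there are essentially none to misassign. A subset cannot contain more labelled cells than the whole gate.

Accept the negative result without splitting the gate. Report the labelled and total counts for each mouse, alongside the endothelial control, and conclude that F4/80+ cells, including the macrophages among them, showed no detectable DNA synthesis during those two hours.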